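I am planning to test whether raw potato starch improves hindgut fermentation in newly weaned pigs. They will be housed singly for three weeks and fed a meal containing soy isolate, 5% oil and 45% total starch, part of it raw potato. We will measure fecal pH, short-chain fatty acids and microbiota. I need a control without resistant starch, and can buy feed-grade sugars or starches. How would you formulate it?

Taking something out of a complete ration means putting something else in, and the newcomer may not be inert. If it sickens the comparison animals, the experiment measures their decline and labels it the treatment's success.

The risky choice for you would be exchanging all the starch for sugar. Dogs given about 45% dextrose can develop diarrhea, probably osmotic, with raised fecal pH, reduced fatty acids and altered microbiota. That gap can dwarf anything among tolerated diets differing fourfold in resistant starch. In your pigs, it would exaggerate the value of potato starch. The canine findings are not uniform between laboratories, and pigs may handle sugar differently, so treat this as a possibility to test.

Replace only the raw potato starch, using a digestible one such as pregelatinized corn starch, and assay the finished feeds. Pilot the control beside your normal starter ration, since weaning itself can loosen stools. It should give comparable stool scores, fecal dry matter, intake and growth. Then include at least two potato starch levels, review those same health measures before the fermentation results, and draw conclusions about resistant starch only from diets that the pigs tolerate.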